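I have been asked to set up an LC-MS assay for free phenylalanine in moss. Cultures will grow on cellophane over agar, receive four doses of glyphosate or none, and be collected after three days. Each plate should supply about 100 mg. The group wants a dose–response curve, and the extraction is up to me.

Blocking a pathway can change which intermediates enter my tubes. A procedure that is normally selective may then find something else to react with, and I could mistake the product for my target. I remember that cysteine-directed dyes, left long enough with a protein whose cysteine is blocked, attach to amines and still give a plausible fluorescent probe.

My unintended reactant would be arogenate, which glyphosate can raise in plants. I don't know whether moss accumulates it, but if so, my curve could show a false rise or hide a real fall.

Arogenate turns into phenylalanine in unbuffered extracts, so I will follow cold methanol–chloroform extraction with a phase split using 1% 2-amino-2-methyl-1-propanol at pH 10. The freeze-dried upper phase will go into 80% methanol containing 1 mM NaOH. I also need zwitterionic HILIC to separate them, as the spectrometer makes phenylalanine ions from arogenate. At each dose I will process one extra aliquot with water and no NaOH. If moss has the problem, that aliquot should show more phenylalanine and less arogenate.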